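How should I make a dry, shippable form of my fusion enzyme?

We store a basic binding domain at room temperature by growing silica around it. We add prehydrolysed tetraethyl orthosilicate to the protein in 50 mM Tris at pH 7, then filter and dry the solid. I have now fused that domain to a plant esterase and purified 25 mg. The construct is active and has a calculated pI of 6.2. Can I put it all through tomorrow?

Best answer: Hold back the batch, and try 50 mM glycine at pH 7.4, without Tris or additives. Go by the pI of the whole fusion. Acidic and near-neutral proteins can give essentially no filterable powder in Tris, probably because they attract negatively charged silica poorly. Your basic domain may not compensate, whereas glycine can give nearly complete capture.

Set up 1 mL reactions at 1 mg/mL in glycine, Tris, and Tris with 20 mM calcium chloride, each with a protein-free blank. Add your silica precursor at 1:50 and watch the pH, since glycine barely buffers here. After an hour, spin at 14,500 × g, wash with water and assay both liquids:

Capture = 1 − (protein mass in supernatant and wash)/(input mass).

Scale up the winner, collect on a 0.7 μm glass-fibre filter and assay the filtrate. Calcium is the better fallback salt, as magnesium can produce precipitate while leaving most protein behind. The evidence for glycine is narrow, so let your own capture figures decide.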